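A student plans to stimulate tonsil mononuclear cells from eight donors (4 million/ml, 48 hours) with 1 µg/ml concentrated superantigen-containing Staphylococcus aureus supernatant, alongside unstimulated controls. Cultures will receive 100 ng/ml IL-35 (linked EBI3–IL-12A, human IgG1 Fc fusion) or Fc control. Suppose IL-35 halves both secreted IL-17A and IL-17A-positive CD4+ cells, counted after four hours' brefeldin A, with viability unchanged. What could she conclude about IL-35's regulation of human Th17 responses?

Superantigens activate T cells by bridging MHC class II and the T cell receptor, so IL-17A produced within 48 hours will come mainly from existing memory cells. The experiment therefore tests restraint of an established Th17 response, with little contribution from newly differentiated naive cells.

The two readouts support each other. Less secreted IL-17A shows that total output has fallen, and fewer positive CD4+ cells after brefeldin A shows that fewer helper cells are making detectable amounts. Unchanged viability argues against general toxicity, and each of the eight donors provides a paired comparison.

Could the linked Fc fusion do something that native IL-35 does not? The Fc control accounts for effects of the tag. The linker holds together the same two subunits that form the natural cytokine, which otherwise associate poorly in recombinant preparations. Such engineering can change stability and potency, so 100 ng/ml should not be read as a physiological dose. To overturn the interpretation, though, it would have to create a new suppressive activity. Nothing here suggests that, and suppression fits IL-35's known regulatory role.

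Because the cultures contain several cell types, IL-35 could act on the T cells themselves or through their neighbours. She can conclude that added IL-35 suppresses the superantigen-driven Th17 response in human tonsil cultures, roughly halving both IL-17A secretion and the frequency of IL-17A-producing CD4+ cells without reducing viability.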